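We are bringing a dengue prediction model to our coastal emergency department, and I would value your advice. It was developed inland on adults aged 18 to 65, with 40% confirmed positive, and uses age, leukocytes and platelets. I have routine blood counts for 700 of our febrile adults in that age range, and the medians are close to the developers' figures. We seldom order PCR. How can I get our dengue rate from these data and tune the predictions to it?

Budget for confirmatory testing, because those counts cannot reliably supply the rate. Expectation-maximisation and confusion-matrix inversion assume that cases and non-cases each look the same at both hospitals, which close medians do not show. With mean scores 0.3 apart between the groups, a stray shift of 0.03 imitates ten points of prevalence. Simple averaging may do better, but it gravitates to 40%.

1. Test consecutive febrile patients aged 18 to 65, irrespective of score. Roughly 100 will fix the prevalence π to ±10 percentage points, and 400 to ±5.

2. In the meantime, regard the predictions as uncalibrated and check whether plausible rates would alter management.

3. Add ln[π/(1 − π)] − ln(0.40/0.60) to each patient's predicted log odds.

4. On confirmed patients kept aside, compare calibration plots and deviance before and after. Improvement is not guaranteed. If the fit remains poor, refit an intercept and slope on the original log odds, or retrain.

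5. Pick your action threshold from local results, and repeat the sampling as the season turns.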